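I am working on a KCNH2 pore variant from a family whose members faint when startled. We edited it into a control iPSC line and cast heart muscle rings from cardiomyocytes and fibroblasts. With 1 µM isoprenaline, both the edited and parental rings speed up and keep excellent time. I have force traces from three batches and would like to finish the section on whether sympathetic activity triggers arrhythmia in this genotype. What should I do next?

Steady beating under isoprenaline cannot exclude a sympathetic trigger, because KCNH2 variants can make the neurons themselves hyperactive, and your rings have none. Grow sympathetic organoids from the edited line, fuse them to the rings, and allow six weeks for innervation. Record a baseline, add 100 nM atropine to block cholinergic effects, and then give 30 µM nicotine. Compare the standard deviation of interbeat intervals in the first 30 seconds with baseline and with innervated parental tissues, checking for extra beats. Irregularity that survives propranolol may still be neuronal. Evidence covers few variants, so yours needs this direct test.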